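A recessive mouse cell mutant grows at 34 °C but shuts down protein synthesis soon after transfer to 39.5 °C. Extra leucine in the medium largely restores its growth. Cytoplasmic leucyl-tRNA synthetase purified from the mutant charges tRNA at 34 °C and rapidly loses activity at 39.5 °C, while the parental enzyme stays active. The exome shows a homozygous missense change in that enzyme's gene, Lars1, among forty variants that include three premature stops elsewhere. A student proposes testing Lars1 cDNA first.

A cell grows as long as its supply of each function meets its need. For warming to halt growth, supply must fall, need must rise, or both.

If need rises from zero, supply could have been zero all along. It follows that a null allele can cause temperature sensitivity, even in a gene dispensable at 37 °C. When only growth data and an exome are available, one therefore keeps truncations and ranks genes by their fit to the cellular defect.

In this mutant, supply has been measured directly. The purified enzyme works when cool and fails when warm, and cells need charged leucyl-tRNA at every temperature. The translation defect and its relief by leucine connect that enzyme to the growth failure. This is a heat-labile essential protein, and the three stops need no place in the first experiment.

The student should go ahead. Express wild-type and mutant Lars1 at comparable, near-native levels, include an empty vector, and score translation and growth at 39.5 °C in ordinary medium. Rescue specific to the wild type confirms the assignment.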